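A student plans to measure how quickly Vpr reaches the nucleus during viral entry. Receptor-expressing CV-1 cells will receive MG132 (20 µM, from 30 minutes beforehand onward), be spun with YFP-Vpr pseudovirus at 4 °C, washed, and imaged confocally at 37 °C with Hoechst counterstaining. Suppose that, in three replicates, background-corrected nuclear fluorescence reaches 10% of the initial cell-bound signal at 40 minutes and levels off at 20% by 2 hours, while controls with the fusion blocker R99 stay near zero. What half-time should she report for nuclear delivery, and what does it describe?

Let's sketch the curve first. It starts near zero and levels off at 20% of the initial cell-bound signal, so its halfway point is 10%, which we reach at 40 minutes. We use the plateau as our reference because many bound particles never fuse. Cold binding gives us a common starting time at warming, and the flat R99 control tells us that the nuclear signal requires fusion, which argues against stray fluorescence or uptake of free YFP.

Now we should ask whether MG132 distorts the clock. To do so, it would have to shift a slow step by a good fraction of 40 minutes. Proteasome inhibition can deplete free ubiquitin and stress cells, but exposure is only about 70 minutes plus the cold step by our midpoint, and neither membrane fusion nor movement of a small protein through nuclear pores has an obvious need for proteasomes. Its likeliest effect is to preserve delivered YFP-Vpr. That helps us, since degradation would lower the plateau and could make the rise appear to finish early.

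Next we ask which steps we are timing. A particle must engage receptors, be internalized if its envelope requires it, fuse and release Vpr, which then enters the nucleus. Fusion across a population typically spreads over tens of minutes, while a released protein of roughly 40 kDa with its own nuclear targeting should need only minutes. The wait for fusion therefore probably sets most of the pace. Because Vpr can leave the core, we also cannot treat it as a marker of genome arrival.

She should report a half-time of about 40 minutes after warming to 37 °C, with a plateau of 20%, in MG132-treated CV-1 cells. It describes overall fusion-dependent delivery of YFP-Vpr from surface-bound virus to the nucleus, including the wait for fusion, so the import step itself is probably considerably faster.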